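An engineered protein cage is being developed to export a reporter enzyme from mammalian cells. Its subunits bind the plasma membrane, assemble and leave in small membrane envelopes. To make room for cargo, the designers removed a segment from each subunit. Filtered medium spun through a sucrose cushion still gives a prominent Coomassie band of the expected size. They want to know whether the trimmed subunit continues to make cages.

Start from what reaching the pellet requires: a subunit must leave the cell, pass the filter and sediment. Enveloped cages meet all three conditions, but so can misassembled protein on shed membrane. Both explanations predict a prominent band, so the band cannot choose between them.

They differ in shape, which makes electron microscopy the necessary test. Image sectioned cells and pellets from independent transfections of the trimmed design, the original and empty vector. Accept the deletion only if recognizable cages appear. How often such bands mislead is unknown, so check each redesign before using gels to compare yields.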